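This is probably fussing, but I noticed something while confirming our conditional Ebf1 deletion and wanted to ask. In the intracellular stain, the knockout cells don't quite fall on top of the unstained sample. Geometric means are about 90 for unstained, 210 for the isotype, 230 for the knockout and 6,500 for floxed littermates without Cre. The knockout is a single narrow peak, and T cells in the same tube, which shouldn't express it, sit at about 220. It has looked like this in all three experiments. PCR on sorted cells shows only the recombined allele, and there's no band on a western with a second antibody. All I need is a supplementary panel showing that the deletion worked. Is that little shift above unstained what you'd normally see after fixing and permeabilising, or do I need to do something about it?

Yes, that small shift is normal, and you don't need to do anything about it. Fixed, permeabilised cells retain a little antibody nonspecifically, so stained cells almost always sit above unstained ones even when the target is absent.

Your best negative control is the T cells in the same tube, and the knockout at 230 is essentially identical to them at 220 and to the isotype at 210, against 6,500 in the floxed controls. The single narrow peak argues against an appreciable population escaping deletion, and the PCR and western independently agree.

For the supplementary panel, I would do the following:

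1. Overlay the knockout and floxed control histograms, normalised to mode, with the T cells or isotype as the negative reference. You can leave the unstained sample out.
2. Plot the geometric means from the three experiments alongside, with the PCR or western if there is room.
3. State in the legend that EBF1 staining in knockout cells was reduced to the background level seen in T cells from the same sample.

You already have everything you need to make the figure.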